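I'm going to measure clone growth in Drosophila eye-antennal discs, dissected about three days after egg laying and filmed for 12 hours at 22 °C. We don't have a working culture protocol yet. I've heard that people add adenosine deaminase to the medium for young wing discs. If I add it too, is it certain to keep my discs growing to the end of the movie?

No. The support is bench experience with young wing discs, and it establishes neither a benefit in eye-antennal discs nor rescue of stalled growth.

Find out by giving siblings either vehicle or 8.3 ng/ml enzyme, in the same methoprene-free medium batch, on two separate days. Compare mitoses or clone growth between hours 8 and 12. Adopt the enzyme if it performs better, and consider it optional if both groups thrive. If neither does, troubleshoot the enzyme, dissection, mounting, illumination and medium. If a comparison is impractical, start with the enzyme included.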